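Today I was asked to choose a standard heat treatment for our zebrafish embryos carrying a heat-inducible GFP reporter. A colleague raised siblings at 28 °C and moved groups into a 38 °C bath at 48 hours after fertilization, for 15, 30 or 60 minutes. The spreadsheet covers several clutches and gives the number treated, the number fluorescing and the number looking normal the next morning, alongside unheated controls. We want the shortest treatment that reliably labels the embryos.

Do I need a finer series of start times before choosing? That matters when heat is used to double the genome in a newly fertilized egg. The whole embryo is then one cell, and a shift of a couple of minutes changes whether heat catches pronuclear convergence, the tolerant gap after fusion, or the start of mitosis. In that setting, counting successful doublings says little about health, and I would calibrate around 18 minutes.

These embryos were heated at 48 hours. Pronuclear fusion and the first mitosis are long past, and their many cells no longer divide together. There is no shared two-minute stage for the bath to hit or miss. Fluorescence is also the very outcome we want, and morphology has already been recorded.

I will do the ordinary analysis. For each duration and clutch, I will calculate the fluorescent fraction and compare the normal fraction with that of the unheated siblings. Then I will recommend the shortest exposure that labels consistently without evident harm. The existing spreadsheet is enough for that.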